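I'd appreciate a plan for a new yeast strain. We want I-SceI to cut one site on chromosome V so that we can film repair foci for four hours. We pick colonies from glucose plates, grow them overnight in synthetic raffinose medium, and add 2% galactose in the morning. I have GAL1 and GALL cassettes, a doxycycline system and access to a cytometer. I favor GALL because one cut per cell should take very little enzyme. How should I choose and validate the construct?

Make single-copy, full-length GAL1 your starting choice. What matters most is how much nuclease appears during the night in raffinose, and there GALL leaks more than GAL1, even though its induced peak is only about 2% as high. On glucose, Mig1 helps silence both. In raffinose, they rely on Gal80, whose full effect requires two neighboring Gal4 sites. GALL keeps only one of the pair, which probably accounts for its leak. Doxycycline control is no guarantee either, as its basal output can be around 1% of induced GAL1.

These rankings can vary with strain and construct, so test yours as follows.

1. Integrate each promoter driving the same fluorescent protein, and verify that there is just one copy. Leave off any degron, because rapid turnover hides weak expression.
2. Measure steady-state fluorescence in glucose and in your exact raffinose medium. Include reporter-free cells in each medium, and prepare a fully induced GAL1 culture with its own reporter-free control.
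3. Calculate leak = (uninduced candidate − matched autofluorescence)/(fully induced GAL1 − matched autofluorescence). Let the raffinose value decide the ranking.
4. Follow induction and shutoff in individual cells with a separate, destabilized reporter. Choose the tightest promoter that is fast, strong and uniform enough. Expect GALL to fluctuate and to decline after about 1.5 hours, well before your movie ends.
5. If GAL1 supplies too much enzyme, test a shorter galactose pulse or a destabilized I-SceI.
6. Maintain the finished strain on glucose. Measure the fraction of cells with cut or already altered sites after the raffinose overnight, and again at four hours in a culture given no galactose. Fluorescence does not give a cutting rate and cannot rule out rare events.
7. If that fraction would confuse your timing, reduce the time in raffinose or add a second control over nuclease activity.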